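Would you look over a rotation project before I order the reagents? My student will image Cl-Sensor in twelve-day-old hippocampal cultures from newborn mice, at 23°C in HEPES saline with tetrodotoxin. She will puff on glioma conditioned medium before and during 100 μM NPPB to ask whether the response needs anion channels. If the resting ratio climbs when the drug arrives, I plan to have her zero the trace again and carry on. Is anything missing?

Keep that climb, because zeroing it could erase a real chloride gain. In these cultures, NPPB raises the baseline while reducing evoked responses. The rise disappears in low external chloride. Only a few cells, with pH unmonitored, support that last point, but the control belongs in her project.

Have her record at least 4 minutes in matched vehicle, add NPPB alone, and wait 3–4 minutes before puffing. She should measure the resting shift and the evoked response separately. Use current clamp to see whether the drug alters resting voltage or the medium's depolarization, and expect the resting cell to depolarize by about 10 mV.

Then repeat the imaging in 8 mM chloride. Replace NaCl and KCl with 147.5 mM sodium gluconate and 2.8 mM potassium gluconate, keeping calcium and magnesium chloride at 2 mM each. A surviving rise calls for pH and optical checks, since NPPB carries protons and acid quenches YFP.

Expect the rise to vanish, and when it does, have her report it as probable chloride accumulation alongside the smaller evoked response.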